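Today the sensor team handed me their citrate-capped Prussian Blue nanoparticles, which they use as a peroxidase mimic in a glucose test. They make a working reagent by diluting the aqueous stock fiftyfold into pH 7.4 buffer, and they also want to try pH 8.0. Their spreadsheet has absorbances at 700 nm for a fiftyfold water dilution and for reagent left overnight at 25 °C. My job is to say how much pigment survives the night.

Two processes lie behind those overnight numbers. Within seconds of entering pH 7.4 buffer, Prussian Blue's band moves toward the blue and falls, by something like 20%. This is a reversible equilibrium, probably involving loss of protons from water bound to surface iron. Actual decomposition follows over hours. Dividing by the water value lumps them together, so a reagent that was 90% intact would seem about 72% intact.

The spreadsheet lacks the reading I need most, which is the reagent in its own buffer just after mixing. I can't substitute a fixed correction, because the rough 20% comes from a different formulation. I will rerun it.

1. I will bring both buffers to 25 °C and blank with each, free of particles.
2. I will add stock, mix, and read within a minute. That value is 100% for that tube alone, so every replicate at each pH gets its own.
3. I will use 700 nm throughout. The buffer peak, probably near 685–690 nm, would be preferable, but their wavelength works with a matching reference.
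4. I will take several readings over the first few minutes. If they fall quickly, as they might at pH 8.0, I will extrapolate back to the moment of mixing for my reference.
5. Next morning I will read again and check the pH, since drift also changes absorbance.
6. From blank-corrected values, I will report 100 × A(overnight) / A(time zero in the same buffer).

To test reversibility, I will return a freshly mixed aliquot to the stock's pH and correct for the added volume. Getting the original spectrum back supports a reversible shift, while a shortfall suggests real loss. I will watch for aggregation, because scattering could inflate that reading.

The water tube stays as a separate stability control. None of this will reveal damage that the stock suffered before I mixed it.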